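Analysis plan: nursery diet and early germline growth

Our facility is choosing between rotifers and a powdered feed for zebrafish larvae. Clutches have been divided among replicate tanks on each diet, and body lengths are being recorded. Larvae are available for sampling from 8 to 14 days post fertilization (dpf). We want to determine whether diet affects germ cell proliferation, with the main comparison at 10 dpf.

The conventional endpoint would be EdU labeling after immersion, with somatic cells as the positive control. However, multiplying germ cells can remain unlabeled at this age while most gonadal soma labels, so a dietary effect could vanish behind a passing control.

We will instead stain for Vasa and phospho-histone H3 (pHH3), an endogenous mark, detecting pHH3 with fluorescent tyramide under constant conditions. Scorers will accept signal throughout the nucleus, because counting only metaphase and anaphase figures discards prophase cells. This should provide ample positives for comparison.

The endpoint for each whole gonad will be 100 × pHH3-positive germ cells / total germ cells. Diets will be compared at closely matched stages, with tanks as replicates. Since G2 cells might also stain, we will not derive division rates.

Germ cell counts at 8, 10, 12 and 14 dpf will test any difference, allowing about two days' lag, and TUNEL will assess death. Evidence for the EdU failure is inconsistent across laboratories, so we will also check an EdU-treated wild-type subset against those counts.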